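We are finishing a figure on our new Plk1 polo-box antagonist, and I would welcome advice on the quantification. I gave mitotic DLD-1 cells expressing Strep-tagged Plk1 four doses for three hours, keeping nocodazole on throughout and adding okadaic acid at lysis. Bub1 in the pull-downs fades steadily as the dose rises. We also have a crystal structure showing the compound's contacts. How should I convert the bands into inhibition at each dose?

A quick conversion of those Bub1 bands could exaggerate your potency. Even with both additives, something like half the signal can vanish without competition, probably because inhibited Plk1 no longer supports Cdk1, the kinase that primes Bub1.

First, reblot for PBIP1/CENP-U, a partner primed by Plk1, making sure your gel and antibody pick out its slower phosphoform. Take that band minus background over recovered bait as R. At each dose, report apparent inhibition as 1 − R(dose) / R(vehicle).

Second, use your structure to mutate a contact residue. Confirm that the purified mutant binds phosphopeptide and resists the antagonist, then repeat the series with it as bait. PBIP1 should stay bound. Anything a fully resistant bait loses points to indirect or off-target activity.

Third, quantify each PBIP1 form in the inputs, since the mutant can preserve priming that wild-type cells lose. If the phosphoform diminishes, shorten your three hours or reduce the doses.

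This advice has a small evidence base, and not every lab sees the same behavior, so check Bub1 on the mutant before finalizing the figure.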